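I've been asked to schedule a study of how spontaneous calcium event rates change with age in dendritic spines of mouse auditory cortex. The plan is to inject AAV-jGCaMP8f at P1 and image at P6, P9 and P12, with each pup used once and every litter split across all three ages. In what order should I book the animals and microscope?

Litter differences would usually be the concern, but splitting each litter takes care of them. Less obviously, age here is also time spent accumulating label. In a tiny volume, more label means that smaller events become visible, so counts can climb while activity stays constant. My youngest spines may be the dimmest, and I could mistake improving detection for development.

I don't know that this happens in spines. However, immature cochlear afferent terminals show about 90% fewer transients with neonatal viral jGCaMP8f than with inherited GCaMP6, apparently for lack of expression. Having enough sensor therefore comes ahead of having the latest.

I'll book breeding first, for a transgenic GCaMP6 line that labels these neurons before P6. Next comes a pilot beside injected pups at P6 and P12, with at least five minutes per field, plotting rate against brightness in both groups. I'll book the full series in the transgenics, unless the virus matches them at both ages.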